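Sugar-coated plates are meant to reveal which sugars a protein recognises. Yet the same sugar can score positive on albumin and negative on a synthetic polymer, possibly because its accessibility changes. Relying on one carrier can therefore hide a real partner.

Antibody mapping has a similar weakness. Plasma antibodies against one HIV sugar site often escape capture by an isolated envelope subunit and are undercounted. They may prefer the assembled envelope, or different sugars. In both methods, a target's setting affects its score.

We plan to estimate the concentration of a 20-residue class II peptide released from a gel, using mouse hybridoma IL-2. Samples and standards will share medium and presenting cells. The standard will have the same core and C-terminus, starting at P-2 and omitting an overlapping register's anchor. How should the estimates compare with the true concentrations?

Sample and standard present one site in unequal settings, and a stripped setting often gives less activity. The standard resembles the unfavourable carrier or lone subunit. If it is weaker, more is needed for any given signal, so release will be overestimated.

Native P-4 and P-3 can contribute severalfold to potency, probably through steadier binding, though epitopes differ.

1. Calibrate with the 20-mer, or keep native sequence from P-4 in any shortened standard.
2. Retain an overlapping anchor in that flank, since deletion can cost more than competition.
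3. Avoid glycine substitutes, which compensate only partly.
4. Accept a shortened standard only after repeated titrations match the 20-mer's EC50 and maximum.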